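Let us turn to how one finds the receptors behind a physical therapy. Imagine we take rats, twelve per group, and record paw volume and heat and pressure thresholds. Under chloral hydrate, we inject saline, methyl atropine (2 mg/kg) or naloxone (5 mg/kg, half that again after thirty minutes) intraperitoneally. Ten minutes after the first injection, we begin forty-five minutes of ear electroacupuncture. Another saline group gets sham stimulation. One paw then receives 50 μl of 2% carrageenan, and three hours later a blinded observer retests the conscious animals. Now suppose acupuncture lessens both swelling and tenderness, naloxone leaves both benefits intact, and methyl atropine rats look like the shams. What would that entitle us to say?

Our readouts respond to fluid in the paw and to how readily the rat withdraws it, so let's ask what we would see if muscarinic receptors played no part. Methyl atropine rats would keep the benefit, unless the drug independently worsened inflammation. We have no antagonist-plus-sham group to exclude that, but the worsening would have to cancel acupuncture almost exactly, for swelling and both thresholds. Muscarinic blockade is not expected to aggravate carrageenan inflammation that strongly, so this is the less likely reading. Likewise, naloxone would tend to increase tenderness, which would hardly disguise a lost benefit.

Could naloxone simply have worn off? Its half-life in rats is roughly half an hour, so little remains at testing. However, these large doses cover stimulation well, which is when we expect the effect to be triggered.

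We can therefore reasonably say that the benefit depends on muscarinic receptors, probably peripheral ones because methyl atropine enters the brain poorly, and does not need opioid receptor activation during stimulation. Antagonist-plus-sham groups would firm that up. We have not located the receptors, shown vagal involvement or excluded a late opioid contribution, and the reduced tenderness may simply follow from reduced inflammation.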